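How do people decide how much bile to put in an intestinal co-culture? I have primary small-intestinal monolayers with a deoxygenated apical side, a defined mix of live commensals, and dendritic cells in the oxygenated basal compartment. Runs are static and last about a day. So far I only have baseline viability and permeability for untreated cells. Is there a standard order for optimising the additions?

Optimise them together from the first plate. Bile alone can kill hypoxic epithelium, and commensals alone can overgrow and breach it, yet the combination can stay healthy. If each addition has to pass separately, you may throw out a working model.

Using your final oxygen conditions, inoculum and dendritic cells, test 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine), plus and minus bacteria. Include sterile 0 and 4 mM wells in air to reveal the oxygen effect.

Read live/dead staining, Lucifer Yellow permeability, basal cytokines and strain abundance by viability qPCR. A dose passes when its combined wells match the viability and barrier of untreated hypoxic wells, within replicate variation. The single additions only help you interpret that result.

Use the passing dose closest to 4 mM, roughly the fasted level. Going lower "to be safe" can allow overgrowth, so test any reduction.

Support for this is still limited. Repeat the grid for each donor and community, and if you add flow or run longer.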